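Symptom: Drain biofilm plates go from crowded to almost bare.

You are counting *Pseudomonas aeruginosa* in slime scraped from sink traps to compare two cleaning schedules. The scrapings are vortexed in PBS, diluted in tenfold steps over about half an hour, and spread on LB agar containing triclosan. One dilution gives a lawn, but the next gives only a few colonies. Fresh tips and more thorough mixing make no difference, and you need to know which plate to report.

Report neither plate. That long in PBS can stop living *P. aeruginosa* from forming colonies on LB-triclosan, despite its usual resistance. The shortfall varies by strain and apparently by crowding, so no multiplier repairs it.

Repeat the count on Vogel–Bonner minimal agar without triclosan, checking that other drain organisms are suppressed. Alternatively, keep your plates and replace PBS with cool LB broth from scraping onward, working quickly.

Neither remedy is established for biofilms, so process a pure drain isolate identically and confirm that its selective and plain LB counts match.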